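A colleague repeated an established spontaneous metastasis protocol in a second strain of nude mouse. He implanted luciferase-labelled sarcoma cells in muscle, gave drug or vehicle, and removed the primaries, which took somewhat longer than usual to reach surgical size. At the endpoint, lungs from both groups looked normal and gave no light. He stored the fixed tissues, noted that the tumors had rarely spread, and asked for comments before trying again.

Most people would repeat the experiment with more mice or a longer wait. However, more mice will not lift small lesions above the detection threshold, and waiting is not certain to do so. His conclusion is premature, because a new strain can alter how large metastases become without evidently altering how many animals have them. The slow primaries were a warning. With Ewing cells in BALB/c nudes, for instance, it is sensible to expect dark lungs even when about half of controls have deposits.

He should return to the stored lungs and examine evenly spaced hematoxylin and eosin sections from every animal. Incidence, number of foci and size should be reported separately, with doubtful cells stained for a human tumor marker and negative blocks cut deeper. Comparing the arms this way may uncover a drug effect that imaging missed.

Experience elsewhere is mixed, and these slides will show whether the explanation fits his model. If it does, the repeat should use histology as its primary endpoint and be powered on the incidence in his vehicle sections.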